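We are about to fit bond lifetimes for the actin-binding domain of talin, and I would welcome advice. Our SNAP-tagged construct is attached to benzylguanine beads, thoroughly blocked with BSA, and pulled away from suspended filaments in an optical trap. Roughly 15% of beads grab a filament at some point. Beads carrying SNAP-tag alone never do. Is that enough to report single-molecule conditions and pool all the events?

First make beads without benzylguanine, incubate them with the complete talin fusion, and block, wash and test them identically. Talin adsorbed to BSA may bind once and then be pulled off, which your tag-only control cannot detect. How often this happens is unknown, so measure it.

Next, allow ample time for rebinding and call a bead active only after two or more separate loaded events. Keep one-time binders in the total, report them separately and discard their lifetimes. If the ligand-free beads qualify, improve washing or demand more events before fitting anything.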